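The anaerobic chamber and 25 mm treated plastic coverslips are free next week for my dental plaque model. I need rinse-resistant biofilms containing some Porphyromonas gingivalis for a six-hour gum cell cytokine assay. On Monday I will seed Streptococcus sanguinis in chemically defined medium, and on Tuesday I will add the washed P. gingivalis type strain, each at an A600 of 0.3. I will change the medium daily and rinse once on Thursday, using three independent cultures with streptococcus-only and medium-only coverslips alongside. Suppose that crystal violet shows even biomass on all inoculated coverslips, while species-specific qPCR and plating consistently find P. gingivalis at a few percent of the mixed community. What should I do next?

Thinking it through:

Crystal violet stains attached cells and matrix regardless of species, so even staining after Thursday's rinse would tell you that the films stay on the plastic. It could mislead if the treated surface held dye itself, but your medium-only coverslips would reveal that. Similar staining with and without P. gingivalis is also unsurprising, since a few percent more cells would barely alter the total.

The evidence for P. gingivalis therefore comes from the other two measurements. On its own, qPCR could be counting DNA from cells that died after Tuesday, perhaps from streptococcal acid or peroxide. However, S. sanguinis needs oxygen to make appreciable peroxide, and you are working anaerobically. More decisively, dead cells do not form colonies, so agreement with plating across three independent cultures would establish survival.

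Could those living cells be leftover inoculum in the liquid clinging to the coverslip? Between addition and sampling come Wednesday's medium change, Thursday's removal of medium and the rinse. If each left, say, a twentieth of the liquid behind, only about one unattached cell in eight thousand would remain. P. gingivalis grows too slowly to make up that loss in two days, so carryover is a poor explanation for a consistent few percent of an established film.

As for whether that share is enough, a late arrival on a day-old streptococcal layer should be a minority, as P. gingivalis normally is in plaque. Your requirement is that some be present, and a few percent means tens of thousands in every million bacteria. Whether they change the cytokine levels is what the assay is there to find out, and streptococcus-only films of similar biomass give you the appropriate comparison.

With those results, I would be confident that you have the rinse-resistant mixed biofilms you need. Go ahead with the six-hour gum cell assay as planned, using coverslips prepared in the same way, with your streptococcus-only and medium-only controls alongside.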